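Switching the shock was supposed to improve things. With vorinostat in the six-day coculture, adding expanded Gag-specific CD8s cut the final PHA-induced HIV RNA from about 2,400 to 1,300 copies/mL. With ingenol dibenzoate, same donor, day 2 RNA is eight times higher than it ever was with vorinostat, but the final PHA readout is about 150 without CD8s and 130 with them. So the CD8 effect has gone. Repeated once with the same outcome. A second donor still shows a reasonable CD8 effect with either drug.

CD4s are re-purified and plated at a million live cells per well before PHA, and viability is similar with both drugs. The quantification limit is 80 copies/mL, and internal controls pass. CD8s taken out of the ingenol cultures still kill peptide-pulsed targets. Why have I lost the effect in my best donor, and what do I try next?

Most likely you've lost the room to measure the effect. In some donors, PKC agonist pretreatment by itself lowers the response to restimulation, and here switching to ingenol has taken your final readout without CD8s from 2,400 to 150 copies/mL. The same 46% reduction would now give about 80, exactly your quantification limit, and at that level sampling noise can easily hide a twofold difference. Your CD8s may be working perfectly well, so the question is why the wells without them fell sixteenfold.

The mechanism is uncertain, but my first bet is that this donor's CD4s are still refractory to PHA, since prolonged PKC agonist exposure can downregulate PKC and blunt restimulation without hurting viability. A shorter pulse and a longer rest should fix that. The other good possibility is that the strong day 2 burst used up the readily inducible pool, through death of the producing cells or their failure to fire again. Those cells are too rare to affect bulk viability, and you'd need a gentler shock to leave the CD8s something to add.

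To separate these, skip the CD8s for one run and compare vehicle, your current ingenol schedule, and a 6 to 24 hour pulse followed by three washes. Restimulate on day 6 and, in parallel wells, after another four or five drug-free days, keeping antiretrovirals on throughout. Check CD25 induction and proliferation against wells without PHA, and add a CD3/CD28 arm if cells allow. Poor activation that recovers with rest, along with the RNA, means refractoriness. Normal activation with persistently low RNA favours depletion. Look at your second donor's ingenol-only values today, too, as I'd expect them to sit well above the limit.

Then repeat the coculture using a schedule, or a three- to tenfold lower dose, that leaves around 1,000 copies/mL without CD8s, with at least six wells per arm. If the signal stays low, concentrate more supernatant or measure cell-associated RNA. Only if the window returns without the CD8 effect would I pursue Nef-mediated HLA downregulation or escaped epitopes in the ingenol-induced viruses, both of which peptide-pulsed targets bypass.

Keep vehicle and ingenol-only arms for every donor, since one donor won't predict the next. Report this donor with the others, marking the current ingenol result as inconclusive about CD8 killing.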